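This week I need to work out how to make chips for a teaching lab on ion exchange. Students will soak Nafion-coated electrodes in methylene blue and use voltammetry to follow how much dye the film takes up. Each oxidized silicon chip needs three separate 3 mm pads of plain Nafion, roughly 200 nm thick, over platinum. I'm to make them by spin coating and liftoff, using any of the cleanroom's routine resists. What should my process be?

I should pattern the openings in 15–20 µm of AZ 4620. The dry film thickness would have steered me toward 1–2 µm, but very thick resist helps Nafion pattern and lift off properly, even if the backing for that is only anecdote.

I'll begin with 0.83% Nafion, diluted with 2-propanol, spun at 750–1000 rpm for 3–10 seconds and cured for 20 minutes at 120 °C. That gives about 60–420 nm, so I'll measure mine. I want to see undamaged resist after coating and three whole, attached pads with clean spaces after stripping.

Why would such a thin film benefit from such tall resist? The cause isn't known. One guess is that deep wells keep each pad isolated while it dries. Another is that thick resist better survives the 2-propanol. Both lead to the same choice.

I'd test thinner layers first if the thick one required much development or cost me necessary resolution. AZ 4620 is routine here and the pads are 3 mm wide, so I'm going with 15–20 µm.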